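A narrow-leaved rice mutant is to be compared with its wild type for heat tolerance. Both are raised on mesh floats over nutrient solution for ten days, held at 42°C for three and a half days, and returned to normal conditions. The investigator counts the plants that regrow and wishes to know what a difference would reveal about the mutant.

Heat both genotypes at two humidities, about 65% and near saturation, replenishing the solution throughout. Shoots can dry fatally above submerged roots, so humid air can raise survival despite suppressing evaporative cooling. A single humidity leaves water retention entangled with other defenses.

At each humidity, subtract wild-type survival from mutant survival. Provided neither treatment kills or spares everything, a smaller gap near saturation implicates water loss, while a persisting gap suggests additional protection. Evidence across cultivars is lacking, so confirm the explanation by measuring leaf water content and temperature.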